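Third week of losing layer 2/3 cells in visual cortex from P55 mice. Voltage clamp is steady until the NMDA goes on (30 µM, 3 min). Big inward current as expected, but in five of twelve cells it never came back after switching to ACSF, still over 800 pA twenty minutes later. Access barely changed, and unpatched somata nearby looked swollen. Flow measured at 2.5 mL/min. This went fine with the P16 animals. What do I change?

End the NMDA with an antagonist chase, and cut it to 20 µM for 3 minutes. Swollen neighbours and a persistent current with stable access point to excitotoxicity, and P55 slices often tolerate less than P16 ones. NMDA probably lingers in the tissue while depolarisation relieves magnesium block, so even 20 µM can cost cells with plain washout.

1. Switch straight to 100 µM APV for 5 minutes from a third primed line, then to ACSF. Match line delays, since early APV can block LTD, and give controls APV alone. This is a CA1 recipe, so count failures and confirm LTD in your cells.
2. Check washout and APV arrival with dye. Even at 2.5 mL/min, a deep bath or bubble trap can stretch the exposure considerably. Keep the bath near 1 mL and join the lines close to it.
3. Titrate the dose. If cells still fail, try 2 minutes or 10 to 15 µM. Holding current should return near baseline within about ten minutes. Use a fresh slice each time, and recheck LTD size, since your seven survivors may have been injured too.
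4. Improve slice health. Use NMDG protective recovery or sucrose cutting, record at about 30°C with well gassed ACSF, and discard slices with swollen somata before treatment. Adding 1 mM ascorbate may help.
5. Limit recurrent firing. Confirm magnesium is 1.3 to 2 mM, and omit any GABA blocker during induction if you can.

For a quick test, apply 50 µM D-AP5 when a current gets stuck. Recovery suggests lingering NMDA or released glutamate, while no change suggests the damage is done, though an immediate chase might have prevented it. You can screen doses faster with field recordings while watching for swelling.

If no dose gives LTD without damage, try pairing 1 Hz layer 4 stimulation with depolarisation to about -45 mV, though that LTD can also be weaker at this age.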